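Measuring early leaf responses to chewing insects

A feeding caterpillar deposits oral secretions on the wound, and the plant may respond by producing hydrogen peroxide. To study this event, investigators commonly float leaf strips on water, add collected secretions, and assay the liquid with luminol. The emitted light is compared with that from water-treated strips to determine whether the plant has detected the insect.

Secretions can, however, suppress the light itself. Those of *Mythimna loreyi* do so even at 1:500 and can completely mask the burst in rice strips. Dilution weakens elicitation, and heat is unlikely to help. Instead, dialyze the secretions with a 3.5 kDa cut-off, apply the retained fraction at about 1:100, and measure from before treatment until about five hours afterward. Small elicitors may be lost along with the inhibitor. Evidence is limited to this insect on rice, so in other systems check that added peroxide gives its expected signal with secretions present.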